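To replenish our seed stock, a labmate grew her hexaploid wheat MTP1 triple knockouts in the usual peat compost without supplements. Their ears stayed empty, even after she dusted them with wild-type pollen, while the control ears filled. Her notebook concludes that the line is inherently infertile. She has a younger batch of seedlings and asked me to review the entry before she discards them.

Calling the line inherently infertile mistakes probable zinc poisoning for a permanent defect. In these knockouts, normal compost overloads anthers and carpels alike, which explains why donor pollen failed. Soil with half that zinc would still yield no selfed seed. She should keep the seedlings, wash every bit of compost from their roots and pot them in equal measures of sand and perlite. A balanced feed with 0.005 µM ZnSO₄, given three days a week until maturity, should restore grain. The evidence is narrow, so she should grow wild-type siblings alongside to judge recovery.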